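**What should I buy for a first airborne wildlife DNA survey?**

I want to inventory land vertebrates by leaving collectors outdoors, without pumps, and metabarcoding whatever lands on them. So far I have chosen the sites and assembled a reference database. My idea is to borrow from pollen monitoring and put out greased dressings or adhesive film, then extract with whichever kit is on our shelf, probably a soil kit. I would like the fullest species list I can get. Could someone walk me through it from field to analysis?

**Best answer**

The phrase that stands out is "whichever kit is on our shelf". You have picked a surface for its grip and left extraction to chance, yet the combination determines how much readable DNA you get.

Start with plain, dry, sterile cotton gauze and DNeasy Blood & Tissue. Expect roughly double the taxa you would get from paraffin dressings. Don't substitute the kit, because the same cotton put through Zymo Quick-DNA can lose close to half its list, and bead-beating options such as PowerSoil Pro or MagMAX can lose more.

If your film is PCR plate seal, drop it. It tends to produce bands of assorted lengths regardless of kit or primers, and inhibitor cleanup is unlikely to help.

Here is what I would do.

1. Stretch roughly 7.5 cm squares of cotton over decontaminated steel rings, open to the sky and the wind.
2. Suspend more than a dozen per site from branches for two days, then freeze them at −20°C.
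3. Keep each piece whole so that you handle it less. Give it an hour of lysis, with no beads.
4. Add 50 µL of elution buffer, wait five minutes and spin, then elute with another 50 µL.
5. Run mammal primers with a human blocker, and general vertebrate primers too. Skipping either could cost about a third of your taxa.
6. Try 40 cycles, tune for a clean product of the right length, and combine three replicate PCRs before making libraries.
7. Score wild taxa per collector, listing domestic animals separately because they flatter weak protocols. Don't rank samples by DNA concentration. Sample more if the accumulation curve hasn't flattened, and never read a miss as an absence.

This advice rests on thin evidence, and some of cotton's edge may come from size and mounting. If you use pumps, solvent extraction or a climate where it is untested, pilot same-sized collectors next to each other with randomly assigned extractions.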